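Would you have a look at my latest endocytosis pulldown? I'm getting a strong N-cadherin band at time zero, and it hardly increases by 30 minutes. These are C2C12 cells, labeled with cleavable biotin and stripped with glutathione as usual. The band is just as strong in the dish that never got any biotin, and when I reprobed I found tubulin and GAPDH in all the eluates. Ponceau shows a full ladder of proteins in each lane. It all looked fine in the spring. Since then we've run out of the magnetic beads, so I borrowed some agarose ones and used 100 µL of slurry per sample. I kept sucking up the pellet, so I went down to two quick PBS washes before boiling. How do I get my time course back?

Your beads are carrying over unlabeled lysate, most likely because of more resin and too little washing. That background hides the time course.

- Confirm the borrowed beads are streptavidin or NeutrAvidin agarose, and use about 30 µL of slurry.
- Clear lysates at 16,000 g for 15 minutes before binding.
- Wash five times with 1 mL for 5 minutes each, using RIPA three times, buffer with 0.5 M NaCl once, then PBS.
- Use empty spin columns so you can't aspirate the pellet.

Test unlabeled and total surface samples first. Repeat the time course once N-cadherin appears only in the labeled eluate and tubulin and GAPDH are gone, checking that stripped time zero is nearly blank. If background persists, preclear with plain agarose or reorder the magnetic beads.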